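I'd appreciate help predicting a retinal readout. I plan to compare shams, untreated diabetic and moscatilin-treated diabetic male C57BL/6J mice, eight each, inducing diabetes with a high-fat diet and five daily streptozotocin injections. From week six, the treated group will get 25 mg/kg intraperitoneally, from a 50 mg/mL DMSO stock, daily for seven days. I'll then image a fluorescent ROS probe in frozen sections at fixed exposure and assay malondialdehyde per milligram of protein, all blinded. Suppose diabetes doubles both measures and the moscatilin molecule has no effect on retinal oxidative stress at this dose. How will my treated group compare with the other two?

Your treated group should look much like the untreated diabetic group, at roughly twice the sham level for both ROS fluorescence and malondialdehyde.

With moscatilin inactive, the main thing that could separate the diabetic groups is the DMSO, a radical scavenger that only the treated mice receive. Your dose works out to 0.5 mL/kg, or about 12.5 µL for a 25 g mouse. Spread through body water, that gives a peak of roughly 10 mmol/L, which falls between injections.

DMSO reacts rapidly with hydroxyl radicals, but so do the abundant proteins and metabolites in tissue. At that concentration it would intercept only a small share, roughly a tenth or less. It is also a poor scavenger of superoxide, hydrogen peroxide and the peroxyl radicals that propagate lipid oxidation. Much of any remaining solvent will wash out of the sections during staining. A small shift is possible, but I would not expect a week of this dosing to undo much of a doubling while hyperglycaemia continues to drive it.

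With shams set to 1, expect both diabetic groups near 2, with overlapping individual values. Giving the comparison mice matched vehicle injections would let you attribute any real difference to the drug, but under your supposition the predicted result is the same: no convincing rescue on either measure.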